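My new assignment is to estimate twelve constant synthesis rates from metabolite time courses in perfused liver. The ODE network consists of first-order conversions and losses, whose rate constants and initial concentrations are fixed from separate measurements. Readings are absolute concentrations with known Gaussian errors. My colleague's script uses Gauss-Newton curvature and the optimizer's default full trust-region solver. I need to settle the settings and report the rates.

Gauss-Newton curvature is normally only approximate for ODE data. That is probably why exact steps usually give fewer successes per gradient evaluation than steps in the gradient–Newton plane, though labs disagree and it needs checking case by case.

Here, however, I am fitting only inputs to a fixed linear system. Concentrations depend linearly on those unknowns, so the objective is a convex quadratic and JᵀJ, from the weighted residual Jacobian, is its true Hessian. There is no curvature error to follow. I'll keep the full solver, confirm that actual and predicted decreases agree, and report the rates.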